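A pharmacologist would naturally assume that excess drug must stop a light-activated analogue from labelling any true binding site. For weakly binding, hydrophobic drugs, however, a real site can stay labelled, possibly because the analogue holds on harder, and so be struck off.

A mass spectrometrist may similarly assume that trypsin leaves at most two sites uncut in a peptide. After rapid digestion many have more, and a search built on that assumption cannot identify them. Both workers have turned an expectation into an entry requirement, and both undercount.

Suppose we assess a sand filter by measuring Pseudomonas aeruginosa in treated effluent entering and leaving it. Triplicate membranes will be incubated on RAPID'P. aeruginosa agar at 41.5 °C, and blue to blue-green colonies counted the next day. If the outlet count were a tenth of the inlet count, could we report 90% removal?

Our entry requirement is colour, and colonies outside it correspond to the unprotected sites and long peptides. Most true effluent colonies are brown-tinged, so both counts would omit most of the target. There is also a further problem, which relaxing the rule won't cure: purely blue or green colonies are mostly other organisms. The tenfold fall might describe their removal, with that of P. aeruginosa either higher or lower. Treat both sampling points as follows before reporting.

1. Read membranes bearing 10–80 colonies at 21 ± 3 hours.
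2. Mark all blue, green, brown and mixed colonies.
3. Restreak them directly on the same agar, up to eight per plate, and incubate identically. Expect roughly a quarter to fail, and nearly all P. aeruginosa to regrow.
4. Calculate removal from colonies that regrow in those colours, checking some from each point by MALDI-TOF.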